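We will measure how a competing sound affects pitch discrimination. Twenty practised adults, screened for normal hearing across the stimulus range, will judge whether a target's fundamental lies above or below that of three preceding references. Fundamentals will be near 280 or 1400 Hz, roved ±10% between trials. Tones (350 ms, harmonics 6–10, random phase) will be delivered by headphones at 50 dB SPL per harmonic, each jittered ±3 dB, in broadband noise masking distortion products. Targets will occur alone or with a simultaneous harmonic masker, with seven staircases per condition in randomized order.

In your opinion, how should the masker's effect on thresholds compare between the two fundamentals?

Harmonics 6–10 span about 1.7–2.8 kHz at the lower fundamental and 8.4–14 kHz at the higher. Matching harmonic numbers keeps cochlear resolvability broadly comparable, but phase locking is useful only in the lower range. Unmasked thresholds should be several times poorer at 1400 Hz.

Might listeners follow a spectral edge instead of the pitch? To flatter thresholds, that cue would have to be more precise than the pitch itself. At 280 Hz, several partly resolved harmonics already give a precise pitch. At 1400 Hz, even the lower edge lies around 8.4 kHz, where discrimination of a single component is poor. Level jitter further blurs cues from spectral shape. Edge tracking is therefore unlikely to drive the comparison.

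A simultaneous masker in the same spectral region crowds the target's harmonics and makes the sounds harder to separate at both fundamentals. Losing phase locking need not magnify that interference, because place cues remain at high frequencies. Moreover, a comparable amount of added uncertainty costs proportionally more when the starting threshold is small. The exact interaction will depend on the masker's level and fundamental, and is best assessed from each listener's masked-to-unmasked threshold ratios.

I expect the masker to raise thresholds at both fundamentals. Thresholds should remain higher at 1400 Hz, but the proportional increase there will probably be similar to or smaller than that at 280 Hz.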